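A bacterial geneticist naturally assumes that an enzyme stripped of its catalytic serine cannot support growth. Yet E. coli needs so little biotin that a crippled biotin-making enzyme, if overproduced, can meet the demand. The cells grow, and a crucial residue appears dispensable.

Someone mapping DNA methylation may likewise assume that a methyl group on one strand blocks the cutting enzyme Eco72I. For unknown reasons, protection is only partial, and an overnight digest cuts roughly half of such molecules. Both workers have mistaken a diminished activity for an abolished one.

**Exercise**

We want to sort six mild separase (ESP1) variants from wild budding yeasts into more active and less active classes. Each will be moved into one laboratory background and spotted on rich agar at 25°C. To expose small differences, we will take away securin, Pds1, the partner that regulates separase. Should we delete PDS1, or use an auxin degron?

**Solution**

The choice looks like one of convenience, but only deletion guarantees that nothing is left. Degraded securin, like the crippled enzyme or the hindered digest, may still accomplish a good deal.

What it accomplishes has to be learned from yeast. Securin both activates and inhibits separase. Deletion delays anaphase, and variants of either class can worsen growth, so it cannot sort them. A degron can spare 10–20% of the protein, which probably preserves activation while losing restraint. These cells can be sick from excess separase, and treating them as nulls would swap your two classes. Unlike the leftover activity in the biotin test, however, this remainder is useful once calibrated.

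Choose the degron. First spot cells carrying centromeric wild-type ESP1 beside cells carrying empty vector, with and without 500 µM indole-3-acetic acid, adjusting the dose so that the control grows weakly. Proceed with this reading only if the additional ESP1 makes growth worse: variants that outgrow wild type on auxin are less active, and those that fall behind it are more active.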